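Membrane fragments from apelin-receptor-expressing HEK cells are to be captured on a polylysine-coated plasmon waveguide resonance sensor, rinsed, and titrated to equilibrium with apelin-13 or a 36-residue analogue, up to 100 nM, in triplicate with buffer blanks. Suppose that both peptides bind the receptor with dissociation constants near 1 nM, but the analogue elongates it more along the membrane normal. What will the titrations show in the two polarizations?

I start with what each polarization senses. The s-polarized field lies in the sensor plane, while the p-polarized field has a strong component along its normal. Added mass moves both resonances, whereas redistributing material along the normal favours p over s. Fragments lying roughly flat preserve that distinction, whichever face is up, although only accessible receptors will respond.

Could I be seeing binding to something else? Apelin peptides are cationic, so they could associate with anionic lipids or other membrane components, and buffer blanks would not reveal that. To mislead me, though, this would need to rival the receptor signal over the few nanomolar where occupancy changes most. Such association is usually much weaker, and exposed polylysine should repel these peptides. With a dissociation constant of 1 nM, the receptor is about 90% occupied at 10 nM, so I would expect at most a modest slope near 100 nM. Membranes lacking the receptor would measure it.

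I also have to consider that the analogue is nearly three times heavier, roughly 4 kDa against 1.5 kDa. That can enlarge both shifts, so amplitude alone does not demonstrate elongation. However, extra mass without a change in orientation acts broadly on both polarizations, and comparing the two, allowing for their sensitivities, separates it from the structural contribution.

I therefore expect saturable titrations for both peptides in both polarizations, with midpoints near 1 nM and plateaus by a few tens of nanomolar. The analogue should give a response weighted more towards positive p shifts, relative to s, than apelin-13 does. If both resonances rise, as is likely, that means a larger p-to-s ratio, although elongation alone does not fix the absolute sizes or signs. The curves should show similar affinities but different anisotropy at saturation.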